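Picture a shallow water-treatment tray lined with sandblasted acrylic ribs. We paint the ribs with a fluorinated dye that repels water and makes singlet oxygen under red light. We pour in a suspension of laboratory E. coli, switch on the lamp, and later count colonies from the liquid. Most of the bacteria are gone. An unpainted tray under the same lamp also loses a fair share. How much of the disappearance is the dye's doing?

Most of us would subtract the unpainted tray's loss, and that assumes the bacteria meet the same surface in both trays. They don't. Rough acrylic can hold many cells, and a fluorinated coating can take that loss almost to zero. Water repellency is no guarantee of stickiness. If bare ribs catch half the cells and painted ribs catch none, subtraction robs the dye of 0.3 log.

So let each surface supply its own baseline. Run both trays with the lamp on and off, at least three times each, under otherwise identical conditions. Express every loss as the base-ten log of the initial count over the final count. For each tray, subtract lamp-off from lamp-on. Now subtract the unpainted difference from the painted difference, which removes plain light and heat damage, provided the losses act independently.

When the painted tray loses nothing in darkness and light makes no difference to the unpainted one, the dye gets full credit. We have little evidence across strains and coatings, so never skip that painted dark run.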